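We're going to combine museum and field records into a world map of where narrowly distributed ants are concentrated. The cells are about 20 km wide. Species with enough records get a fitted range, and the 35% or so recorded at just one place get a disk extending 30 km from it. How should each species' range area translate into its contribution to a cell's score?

Begin by giving every species one unit of credit, spread evenly over its area A. This yields the familiar weight 1/A.

Now consider where A comes from. One locality produces π × 30² ≈ 2,827 km², whatever the ant's true distribution. Its entire credit lands in about seven cells, at roughly 100 times the weight of a species covering 300,000 km². With so many disks, expect them to dominate, breaking the map into isolated dots. These could be either real endemism or traces of collecting.

We therefore want a weight that levels off for small A but approaches 1/A for large A. Adding a constant does both:

**w = 1/(A + c)**

At c = 60,000 km², a starting value drawn from mapping experience, the ratio becomes 360,000/62,827, or about 6. As c grows very large, all weights converge and the sum merely tracks richness.

So sum w per cell, project to equal area and outline the highest 10% of land. Compare c = 0, 15,000, 60,000 and 120,000 km² against record density, and keep a value at which dots in unsampled country fade while established small centers survive.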